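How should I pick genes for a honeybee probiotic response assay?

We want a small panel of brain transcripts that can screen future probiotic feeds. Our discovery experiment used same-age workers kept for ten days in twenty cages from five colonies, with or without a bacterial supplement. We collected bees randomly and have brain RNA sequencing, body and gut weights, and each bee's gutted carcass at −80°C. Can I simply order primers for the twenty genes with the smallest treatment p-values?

Hold the order, or you may build an assay for behavioral maturation. Some caged workers turn forager-like within about eight days while their cagemates stay nurse-like. Genes tracking that difference can outnumber microbiota-responsive genes about ten to one, so a small imbalance could fill your shortlist with markers that fail in the next cages.

Provided the carcasses are unwashed and intact, extract each in hexane for ten minutes and concentrate to about 100 µL for gas chromatography–mass spectrometry. Include nurses and pollen foragers from your colonies. Express peaks as fractions of total hydrocarbon area, cluster with Euclidean distances and Ward linkage, and name clusters from those references. Verify that the forager-like cluster is lighter. Next time, also score hypopharyngeal glands and classify before sequencing.

Refit expression ~ treatment + state + batch, with cage nested in colony as random effects. Use a hypergeometric test to check for excess overlap between treatment and state genes, and favor candidates that respond within states. Also test state against treatment with a binomial mixed model. If the supplement shifts maturation, adjustment removes real signal, so report both rankings.

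Better panel performance is expected but unproven, so validate in fresh cages.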